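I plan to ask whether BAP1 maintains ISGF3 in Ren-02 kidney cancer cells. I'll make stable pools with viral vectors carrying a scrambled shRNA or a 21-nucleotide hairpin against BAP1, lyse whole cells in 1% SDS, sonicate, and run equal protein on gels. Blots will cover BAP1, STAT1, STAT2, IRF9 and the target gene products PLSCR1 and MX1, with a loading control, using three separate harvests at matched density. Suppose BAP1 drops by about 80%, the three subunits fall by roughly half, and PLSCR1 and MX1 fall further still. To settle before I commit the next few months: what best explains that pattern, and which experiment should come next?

STAT1, STAT2 and IRF9 are themselves interferon-inducible, so one upstream change could lower all three. Weaker tonic interferon signalling would leave their constitutive expression as a floor, while MX1, which depends more completely on ISGF3, would fall further. Halving each subunit could also cut the assembled complex by more than half. Because hot or sonicated SDS lysates recover nuclear protein well, redistribution is an unlikely explanation.

The main alternative is the hairpin itself. Its seed can repress many transcripts, typically by tens of percent and occasionally twofold. Three independent hits on these subunits are improbable, but one hit upstream could be amplified by feedback, and three harvests of the same pool would all reproduce it. That is less likely than an effect of losing 80% of a broadly acting chromatin regulator, but plausible enough to test before spending months.

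Sensing of the vector or hairpin RNA is a smaller concern. It would raise these proteins, so it would have to act preferentially in the scrambled pool. A 21-nucleotide stem is below the roughly 30 base pairs that efficiently activate PKR, and transduction responses usually fade within days, against a week or more of selection. A parental lane will check this.

The best working explanation is that BAP1 supports tonic type I interferon signalling, probably autocrine IFN-β, and thereby maintains ISGF3. Next, rescue the knockdown with hairpin-resistant BAP1 at near-endogenous levels, alongside catalytically dead C91S and empty vector, and add a second hairpin. Recovery with wild-type BAP1 would establish specificity, and failure of C91S would implicate deubiquitinase activity. In the same cells, measure IFNB1 and subunit mRNAs, and try IFNAR blockade and low-dose IFN-β, allowing roughly two to three days for existing protein to turn over. If interferon supply is limiting, blockade should mimic the knockdown and added IFN-β should restore the proteins.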